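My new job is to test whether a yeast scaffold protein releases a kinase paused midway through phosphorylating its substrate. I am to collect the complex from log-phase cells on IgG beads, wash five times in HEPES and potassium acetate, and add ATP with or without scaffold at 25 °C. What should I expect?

The complex must survive handling first, and handling can shed loose contents while sparing the framework. Filtered baculovirus concentrates still deliver genes but lose much of their protein delivery, probably because cargo leaks through damaged envelopes.

My loose cargo would be ADP. If the scaffold controls its exit and washing has already removed it, I should see rapid release in both tubes and a seemingly useless scaffold. That probably explains the behavior of washed aPKC–Par6–Lgl, but for this kinase it is only a suspicion.

To check, I'll preload half the beads, starting with 10 µM ADP and 10 mM MgCl₂, then add 100 µM ATP with or without scaffold, without rewashing. If I'm right, loading should slow ATP-only release and scaffold should restore it. If titrating ADP changes nothing, I'll look for missing partners.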